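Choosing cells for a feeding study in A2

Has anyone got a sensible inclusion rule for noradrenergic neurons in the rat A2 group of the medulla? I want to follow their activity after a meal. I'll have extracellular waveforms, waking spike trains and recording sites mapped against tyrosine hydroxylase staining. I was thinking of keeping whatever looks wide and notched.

Best answer: In rat A7, putative noradrenergic spikes are mostly unnotched and overlap others in width, but their troughs are disproportionately late. Should A2 behave likewise, which is an open question, you'd lose most candidates.

Divide onset-to-trough time by the time from onset to the post-peak baseline crossing. A7's working cutoff is about 1.7. See whether this ratio or trough time alone better separates your regular, roughly 1 Hz cells lying among stained neurons. Take the winner, keeping width in a tie, and still require that location. If both fail, classify by staining and firing.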